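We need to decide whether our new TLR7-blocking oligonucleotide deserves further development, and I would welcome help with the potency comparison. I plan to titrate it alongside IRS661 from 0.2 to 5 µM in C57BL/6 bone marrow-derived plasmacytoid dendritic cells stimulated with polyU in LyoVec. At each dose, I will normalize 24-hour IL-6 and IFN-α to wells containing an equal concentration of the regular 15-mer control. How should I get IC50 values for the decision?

Fix the reference before fitting anything, because the 15-mer will bend your curves. At 1 µM it barely affects polyU-driven IFN-α, but it raises IL-6, making inhibition look too strong. It also induces both cytokines without polyU. At 5 µM it lowers polyU-driven IFN-α, making inhibition look weaker than it would against vehicle.

Try a fully phosphorothioated IRS661 scramble at matching molarities. Its track record covers 1 µM in virus-stimulated 129S7 cultures, where both cytokines are unaffected, so your strain, agonist and top dose are new territory.

At every planned dose, compare the scramble and 15-mer with vehicle, using LyoVec with and without polyU. Measure both cytokines at 24 hours. If the scramble stimulates, screen two other scrambles. If it inhibits, replace it or lower the range for control and inhibitors together and recheck.

Then fit four-parameter logistic curves for each cytokine, expressed relative to stimulated vehicle wells. Base the development decision only on the dose range in which your control matches vehicle on both readouts, with and without polyU.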